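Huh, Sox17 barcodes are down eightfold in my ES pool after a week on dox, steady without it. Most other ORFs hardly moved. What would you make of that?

Most likely Sox17 is doing its job. It pushes mouse ES cells towards extraembryonic endoderm, and those cells get outgrown in ES conditions. Eightfold is only three lost doublings in a week, so slower division could explain it, though differentiating cells often die more too. The steady no-dox arm and unaffected ORFs argue against a library problem or general dox toxicity.

The next possibility is that the converted cells are there but get left behind at passage or harvest, since they adhere differently and lay down matrix. The third is straightforward toxicity from very high expression. If you have several Sox17 barcodes, check that they all fall.

To separate these, induce Sox17 alone beside a neutral control for four days, count attached and floating cells daily, and stain for Gata4 or Gata6 alongside Nanog. Dispersed, refractile, Gata-positive cells with slower growth mean differentiation. Look at the plate after trypsinising, and dissociate for longer if they're still on it. Early death without those markers suggests toxicity, so try three- to tenfold less dox.

If you want to capture these cells in the pool, harvest at about 24 hours. In serum/LIF, strong factors can reshape the transcriptome by then, and their cells may already be scarce by day three. For slower factors or a more developed endoderm state, add a 72-hour harvest without an intervening split, or sort for PDGFRA. Be wary of the day seven survivors, which will be enriched for weak or silenced expression. It's also worth looking at the few other ORFs that dropped, as they may be differentiation factors too.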